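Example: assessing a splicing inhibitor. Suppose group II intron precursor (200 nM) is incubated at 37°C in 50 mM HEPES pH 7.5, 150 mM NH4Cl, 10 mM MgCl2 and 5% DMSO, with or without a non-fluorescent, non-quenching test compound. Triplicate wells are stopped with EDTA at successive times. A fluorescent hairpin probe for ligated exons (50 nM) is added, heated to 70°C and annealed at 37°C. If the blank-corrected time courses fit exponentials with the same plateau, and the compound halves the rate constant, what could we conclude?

The probe reports how much ligated exon had formed when EDTA removed the magnesium needed for splicing. The plateau therefore reflects the final yield, and the rate constant reflects how quickly it is reached.

Could the compound be interfering with detection? It neither fluoresces nor quenches, and if it weakened probe binding, it would be expected to lower the final signal too. Scaling every reading by the same factor changes an exponential's amplitude and leaves its rate constant alone. Here the amplitude is unchanged. Probe saturation also deserves a thought, since precursor is in fourfold excess. However, a probe that ran out would do so at the same amount of product in both reactions, so a delay in reaching that signal would still mean slower splicing, although the fitted constants would not be the true splicing constants.

We can conclude that the compound inhibits splicing under these conditions, halving the apparent rate constant for ligated exon formation and doubling the time to half-maximal signal.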